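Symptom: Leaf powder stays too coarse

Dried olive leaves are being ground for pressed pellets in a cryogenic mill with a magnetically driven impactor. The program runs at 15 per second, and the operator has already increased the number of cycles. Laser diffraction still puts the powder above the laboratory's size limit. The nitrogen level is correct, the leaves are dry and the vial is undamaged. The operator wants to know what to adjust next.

**Likely cause.** This type of mill can grind finest at a middle rate, with top speed leaving particles around twice as large. Additional cycles may not recover the difference. Field reversal before the stroke ends is a possible, unverified reason.

**Remedy.** Lower the rate before changing the time.

1. Mill equal, fresh loads at 8, 10, 12 and 15 per second. Give each a 5-minute precool and four 3-minute cycles with 1-minute cooling breaks.
2. Select the rate with the smallest D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction in the size class of diameter dᵢ. Check that the 90th-percentile diameter is also acceptable. The optimum can be narrow, so refine it in small steps.
3. Hold that rate and test cycle lengths from 1 to 5 minutes. Use the shortest at which size levels off.
4. Confirm the rate and its neighbors on new loads.

**Limits.** Support for these settings comes from only one root material in one mill, so leaves may favor another rate. Retest after changing the tissue, load or vial.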